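When does a handle become part of the machine? Yeast geneticists seeking genes that rescue a defect sometimes find that a protein works only when its end carries a few foreign residues. Nobody knows why, but a routine detection tag can supply them and falsely credit the normal protein.

Peptide engineers meet the reverse. A FLAG tag can stop one enzyme from closing a ring in a peptide, possibly through its charge, while another enzyme proceeds happily. Either way, the attachment helps determine the answer.

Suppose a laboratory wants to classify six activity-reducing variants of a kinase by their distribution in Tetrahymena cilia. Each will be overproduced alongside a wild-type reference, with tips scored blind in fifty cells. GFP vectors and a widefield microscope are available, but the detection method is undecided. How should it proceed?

Visualizing every variant through one appendage invites trouble, because its interactions may emerge only in certain partners. GFP could create a property, as the yeast tail does, and do so selectively, as FLAG does. It can leave a weakened kinase heaped at ciliary tips, probably by self-associating, so several variants might be wrongly classed as trafficking mutants.

Even an identically tagged reference cannot control for a tag effect exclusive to mutants. The laboratory should pair its GFP constructs with versions bearing an unrelated monomeric tag, including the wild type, whose activity needs confirming. With promoter, linker, position and expression matched, it should classify a variant as accumulating only when both tags agree.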